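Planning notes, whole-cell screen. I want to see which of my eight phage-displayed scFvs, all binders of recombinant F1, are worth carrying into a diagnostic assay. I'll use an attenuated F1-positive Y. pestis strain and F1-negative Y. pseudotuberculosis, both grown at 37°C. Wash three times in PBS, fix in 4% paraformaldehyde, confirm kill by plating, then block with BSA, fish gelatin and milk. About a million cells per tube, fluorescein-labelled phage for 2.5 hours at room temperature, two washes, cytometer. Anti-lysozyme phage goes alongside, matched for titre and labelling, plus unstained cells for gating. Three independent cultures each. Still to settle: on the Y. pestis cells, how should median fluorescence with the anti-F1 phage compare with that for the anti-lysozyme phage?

The cytometer reports fluorescein associated with each cell, whatever holds it there. If we had no F1 recognition, both phage would give autofluorescence plus some nonspecific sticking. With titre and labelling matched, that background should be similar, and the F1-negative cells will expose any unusually sticky clone.

Could we lose the target during preparation? F1 is a noncovalently assembled capsule, and some sheds during washing. But growth at 37°C produces it abundantly, and we would have to strip nearly all of it to erase the signal. Three ordinary PBS washes are unlikely to do that, especially when each bound phage brings many fluoresceins.

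Could fixation hide the epitopes? Paraformaldehyde modifies lysines and might spoil a particular binding site, just as a site on recombinant F1 might be buried in the capsule. With so many repeated subunits exposed, though, that is more likely to weaken an individual clone than defeat the panel.

We should expect clearly higher median fluorescence with most, possibly all, of the anti-F1 phage than with anti-lysozyme phage, roughly tenfold or more for good binders. On Y. pseudotuberculosis, both should stay near background. We carry forward the clones with the best separation from both controls.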